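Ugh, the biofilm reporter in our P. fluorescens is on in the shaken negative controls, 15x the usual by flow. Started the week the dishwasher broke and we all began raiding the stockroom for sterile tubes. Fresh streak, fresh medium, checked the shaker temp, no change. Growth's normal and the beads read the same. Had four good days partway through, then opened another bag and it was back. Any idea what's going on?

It's almost certainly the tubes, given that the problem arrived with the stockroom supply and returned with a new bag. There are three likely ways they could do it:

1. The cells may be attaching to the plastic, switching on and shedding into the liquid. Polypropylene, polystyrene and treated surfaces can all behave differently from glass, and even lots of one product can differ. Stain an emptied, rinsed tube with 0.1% crystal violet. A heavy ring points to attachment, though a clean tube doesn't rule out a surface effect.

2. Something may be leaching out, such as a moulding additive, which can vary by lot. Shake sterile medium in a suspect tube overnight, then grow cells in that medium in glass. If they light up, change lot or brand. If not, the surface is likelier.

3. Tighter caps or narrow conical bottoms may be reducing aeration and mixing, although normal growth makes this less likely. If so, loosening the caps, tilting the tubes and filling to a fifth or less should help.

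Tomorrow, split one glass-grown starter into triplicates in the suspect tubes, any survivors from the good bag, and your old glassware, adding the presoaked medium as a fourth condition. Match fill and shaking. Save the bags now so you can match product and lot numbers to your dates.

Until the dishwasher is fixed, hand-wash your glass, rinse it thoroughly in deionised water and autoclave it. Another brand or polymer is no guarantee, so if you must use plastic, test several tubes per lot and keep only lots that match glass. Repeat the experiments from the affected days, including the induced samples, and warn the others using those tubes.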